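Some short, hydrophobic elastin-like polypeptides (ELPs) stay aggregated well below the temperature at which they assemble. In PBS, at least one tagged, 20-repeat leucine ELP (VPGLG) assembles at 15–20 °C and, after heating to 50 °C, remains aggregated when cooled to 5 °C for a few minutes. The 80- and 160-repeat versions redissolve, although only near 5 °C. At 0.5–1 mg/mL the short ELP leaves visible precipitate, and at 0.05–0.1 mg/mL it leaves submicron particles. Results differ between labs, however, so check your own construct.

Standard temperature cycling assumes that cooling brings the ELP back into solution, so anything still precipitated is discarded with the cold-spin pellet. Above about 0.4 mg/mL, this short ELP reportedly leaves such precipitate during routine purification.

At 5 °C, a 40-repeat leucine version also retains particles at 0.5–1 mg/mL but redissolves at 0.05–0.1 mg/mL. A 40-repeat valine ELP redissolves throughout this range. For other short, hydrophobic sequences or other buffers, do not assume that cooling is enough.

Among leucine ELPs, short chain length is the likely explanation, although tags also make up more of a short chain. One unproven possibility is that the aggregates come apart only at or below freezing. They could instead just dissolve slowly in the cold.

By default, keep the cold-spin pellet until you know where your protein is. For a leucine ELP of about 20 repeats above roughly 0.4 mg/mL, minimize time above the transition temperature, including time at room temperature, and bath sonicate on ice before that spin. Sonicate thawed samples of this ELP at 0.5–1.0 mg/mL on ice for 30 minutes before use. These are workable recipes, not known to be better than alternatives, and the sonicated samples precipitate again when heated. If you need single chains, confirm a size under about 10 nm by dynamic light scattering at 5 °C, because particles can persist without visible precipitate.

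Before committing a batch, take a small portion through your usual warm step and warm spin. Resuspend the pellet to working concentration in ice-cold buffer, mix gently on ice for 30 minutes and spin cold. Compare supernatant and pellet on a gel beside an unheated aliquot. If the protein returns to the supernatant, keep your standard purification. If much of it stays in the pellet, shorten the warm step and sonicate on ice, confirming recovery before you scale up.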